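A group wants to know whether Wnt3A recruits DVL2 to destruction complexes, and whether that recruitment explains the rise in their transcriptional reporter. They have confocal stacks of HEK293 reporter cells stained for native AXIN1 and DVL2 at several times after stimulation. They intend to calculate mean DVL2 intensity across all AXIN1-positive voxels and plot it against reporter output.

AXIN1-positive voxels in HEK293 can have two origins, because resident adenoviral E1B-55k concentrates even endogenous AXIN1, APC, DVL2 and tankyrase into typically one 1–4 µm perinuclear aggregate.

The measured mean is therefore M = wA + (1 − w)F, where A and F are DVL2 intensities in aggregates and other foci, and w is the aggregate share of segmented volume. Volume scales with diameter cubed, so one 2 µm sphere outweighs sixty 0.5 µm foci. M can thus mostly report A.

Recovering F requires an independent label, as position cannot establish origin. Co-stain E1B-55k, threshold against negative cells, and segment in three dimensions. Fill the shell and add a margin for resolution and registration error. Report overlapping objects separately, then threshold the remaining candidates, covering at least 100 cells per condition. Laboratories report varying prominence and the mask is unbenchmarked, so inspect it and measure w yourself.

No calculation reverses sequestration. Repeat imaging and reporter assays with two E1B-55k siRNAs and a control, immunoblotting at about 72 hours. Maximal induction may roughly halve. Finally, confirm the relationship in an unrelated line without E1B-55k.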